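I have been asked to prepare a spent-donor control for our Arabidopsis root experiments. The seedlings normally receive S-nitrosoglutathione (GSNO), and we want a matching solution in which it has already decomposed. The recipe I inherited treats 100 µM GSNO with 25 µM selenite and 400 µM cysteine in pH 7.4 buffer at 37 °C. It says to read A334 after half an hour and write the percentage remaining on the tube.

What else will absorb by then? With this much selenite and a thiol, I should expect secondary products. The GSNO could be finished in five minutes or so, and the signal could then climb back and settle. Since I start with only about 0.09 absorbance, I might label a fully spent solution as half active. Taking off A500 won't rescue me, because the products don't absorb equally at both wavelengths.

So I need to watch it happen. I'll record the donor by itself, put in selenite followed by cysteine, and take whole spectra twice a minute for the full incubation. From the trough in A334 − A500, I'll work out (A_start − A_min)/A_start and note the time. If there is a rebound, my label will say that at least this fraction decomposed.

I also want to see the 334 nm band disappear, and I'll check whether raw A480 grows as the trace turns upward. Cysteine and selenite alone will show me product absorbance, though I can't assume that blank is subtractable. The seedlings will need that mixture as a separate control too.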